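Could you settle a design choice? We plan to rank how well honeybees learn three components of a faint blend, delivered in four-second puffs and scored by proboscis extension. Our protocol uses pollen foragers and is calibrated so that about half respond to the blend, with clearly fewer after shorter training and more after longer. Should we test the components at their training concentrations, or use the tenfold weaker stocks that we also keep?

Use the training concentrations. You are grading something with a yes/no score, which can go wrong when the test is so easy that weak and strong both pass. Cold detergent, for instance, leaves a protein undissolved whether it is loosely or firmly associated with membrane lipid rafts. In bees, strong odours can make unequally learnt components look alike, probably because even a poor memory is enough to trigger extension.

That requires responses to be pressed against their maximum. Yours sit halfway up, where more or less learning visibly changes the proportion responding, so a poorly learnt component has room to show itself. Weaker stocks could simply push everything towards zero. Present each component unrewarded at its training concentration, in random order, and compare the proportions as usual.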